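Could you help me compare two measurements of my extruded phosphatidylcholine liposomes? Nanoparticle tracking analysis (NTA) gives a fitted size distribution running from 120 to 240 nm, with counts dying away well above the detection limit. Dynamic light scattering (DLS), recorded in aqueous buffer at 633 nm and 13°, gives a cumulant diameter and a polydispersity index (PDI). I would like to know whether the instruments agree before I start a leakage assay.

NTA counts vesicles individually, whereas DLS weights them by brightness. Converting between them misleads with red light at 90°, where the shell weight vanishes near 350 nm and can make broad samples look uniform. At your 13°, that zero lies near 2 µm, far beyond your sizes, so convert as usual.

Multiply the count at each diameter d by d⁴[sin(qd/2)/(qd/2)]², with q = 0.0030 nm⁻¹, and normalise. Compare the mean with the cumulant diameter, and variance/mean² with PDI. Agreement at this angle is untested, so also check the unconverted figures across several batches.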